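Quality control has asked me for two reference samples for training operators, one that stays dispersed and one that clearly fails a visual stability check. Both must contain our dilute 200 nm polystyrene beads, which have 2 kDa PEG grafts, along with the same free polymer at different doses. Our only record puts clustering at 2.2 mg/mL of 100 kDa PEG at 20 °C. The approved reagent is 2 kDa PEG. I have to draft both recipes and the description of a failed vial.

Short free PEG needs roughly 40–50 times the mass concentration of 100 kDa PEG to flocculate latex with this kind of grafted coat. Both recipes depend on that. If I simply took ten or twenty times the old dose for the failing vial, I would probably hand over two stable samples. Hard-sphere estimates miss the effect, perhaps because small coils enter the soft surface layer.

I start by multiplying 2.2 mg/mL by 40–50, which places onset around 88–110 mg/mL. No extra molecular-weight conversion belongs in that calculation. Provisionally, the stable reference will contain 40 mg/mL and the failing one 160 mg/mL.

Next comes the stock. Mixing equal volumes from 200 mg/mL would only land me near the threshold, where a reference would be unreliable. I will make 360 mg/mL, allowing final doses up to 180 mg/mL.

I cannot issue recipes on the strength of the multiplier, since support for it is slight and confined to one particle type. I will therefore screen 0, 40, 60, 80, 100, 125, 160 and 180 mg/mL at the exact bead concentration planned for the references. Then I will fill in around the first vial that separates, or raise the range if none does. The two final doses must sit well to either side of that boundary.

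If the provisional values hold, each 9 mL reference takes 4.5 mL of double-strength beads. The stable one gets 1 mL of stock and 3.5 mL of buffer. The failing one gets 4 mL of stock and 0.5 mL of buffer.

The training sheet should describe failure as rapid bulk separation with sediment, without asking operators to find particular cluster shapes. It will specify use near 20 °C, because temperature can alter flocculation. Before signing off, I will dilute some of the failed sample below onset and confirm that it disperses again.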